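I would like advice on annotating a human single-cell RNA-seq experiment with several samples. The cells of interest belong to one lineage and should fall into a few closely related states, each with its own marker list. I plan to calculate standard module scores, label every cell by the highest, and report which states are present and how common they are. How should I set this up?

A quick analysis could report that a state is missing when its cells have simply received a neighbor's label. Seurat and SCANPY subtract control genes, but that doesn't reliably put different signatures on the same footing. Among related states, one list can win regardless of identity.

Merge your normalized samples and apply Adjusted Neighborhood Scoring (ANS) once to the whole lineage. It selects 100 controls matched to each marker's average expression, subtracts their mean from the marker in each cell, and averages across the signature. Markers among the 50 most expressed genes are left out. Taking the highest of these scores usually gives more accurate labels, although no scoring method can rescue unspecific markers.

Whether ANS keeps its edge when one of the scored states is truly absent remains an open question. Confirm doubtful populations with independent evidence, such as surface proteins, and see whether each confirmed group scores highest on its own signature.

Keep ordinary scoring for separating distinct types such as monocytes, B cells and NK cells, and use ANS within your lineage.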